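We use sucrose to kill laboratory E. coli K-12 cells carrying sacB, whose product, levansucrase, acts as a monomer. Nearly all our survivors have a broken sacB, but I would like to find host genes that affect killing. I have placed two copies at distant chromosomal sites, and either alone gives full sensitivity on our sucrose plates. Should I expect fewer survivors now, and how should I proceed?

Extra gene copies mask a mutation when the remaining good protein keeps working. That can fail with drug-activated oligomers, where defective subunits trap normal ones, especially if the mutated locus dominates expression during exposure. Your enzyme is a monomer, and either copy suffices on sucrose, so expect far fewer survivors.

Go ahead and multiply the single-copy frequencies to estimate independent double losses. Treat that as a floor, since gene conversion can spread one mutation to both copies. Pilot the plating density, scale up, and sequence genomes from survivors with both copies intact.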